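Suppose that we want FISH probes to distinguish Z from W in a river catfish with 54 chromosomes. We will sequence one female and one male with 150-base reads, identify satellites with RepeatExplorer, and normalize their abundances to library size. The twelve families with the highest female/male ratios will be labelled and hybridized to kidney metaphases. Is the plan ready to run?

The selection uses a measurement of the whole to find a difference in one small part. Whenever this is done, everything outside that part enters the measurement too. A large background dilutes real differences, a variable background creates false ones, and differences of arrangement never register.

Here the background is the autosomal copies of each family. If these amount to fifty times the copies on Z, a fivefold enrichment on W gives a ratio of only 1.08. Equal blocks on opposite arms of Z and W give 1. We would discard both useful probes, while first place could go to an autosomal cluster that happens to be megabases longer in our one female.

The list therefore needs changing, because sex bias alone misses good probes. Give at most six places to families with a ratio of at least 2, no male reads, or a ratio below 0.75. Take the most abundant in each direction first, but keep strongly female-biased families as candidates even below 0.02% of the genome, since they may be exclusive to W. Fill the other places regardless of ratio, beginning with families on the sex chromosomes of related catfish, then those clustering with ribosomal DNA, then highly and moderately abundant tandem families. The even split is a judgment call. Hybridize several fish of each sex, including the sequenced pair, and score arm, position and number of sites as well as brightness.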